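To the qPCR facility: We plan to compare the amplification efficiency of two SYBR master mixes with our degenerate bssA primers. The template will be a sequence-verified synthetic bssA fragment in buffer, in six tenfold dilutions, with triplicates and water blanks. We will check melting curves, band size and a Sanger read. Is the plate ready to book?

You are identifying a product mainly by mobility, which misleads when different molecules run together. A lone folded DNA strand, for instance, can keep pace with multistranded forms on a native gel and be misassigned. With primers like yours, groundwater DNA can yield unrelated products that share the target band, escape Sanger detection and inflate the count.

That requires other genes to be available for copying. Your only template is one verified fragment, so there is no community DNA to supply them, and your blanks and melting curves already cover primer dimers. The usual checks are sufficient. Book the plate as planned, and calculate each mix's efficiency from the slope of its dilution curve.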